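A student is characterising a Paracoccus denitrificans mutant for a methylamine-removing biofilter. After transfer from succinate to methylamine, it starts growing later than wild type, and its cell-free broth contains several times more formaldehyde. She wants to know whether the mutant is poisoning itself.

**Does the broth demonstrate poisoning?** No. Lagging cells may simply lose formaldehyde readily while keeping normal internal levels and viability.

**What should she measure?** She should sample dense cultures (OD600 near 0.2) of both strains throughout the lag, count colonies, and assay bead-beaten pellets with Purpald. Lysate concentration × resuspension volume ÷ total cell volume gives the internal level.

**Which outcome would support poisoning?** Internal excess coinciding with declining viability would. That pattern is correlational and comes from another species, so her own wild type must set the baseline.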